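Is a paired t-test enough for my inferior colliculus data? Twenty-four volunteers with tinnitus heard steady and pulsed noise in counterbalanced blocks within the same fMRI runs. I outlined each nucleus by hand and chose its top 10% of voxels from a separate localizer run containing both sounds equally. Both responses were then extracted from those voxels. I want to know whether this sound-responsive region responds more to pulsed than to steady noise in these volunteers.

**Best answer:** Yes, the paired test suits your question.

Hand outlines of tiny nuclei become a worry when amplitudes are compared between different groups of people. Each group then has its own masks, and outlining can shift patients' values more than controls' values. An apparent increase may consequently disappear under a common template. Choosing the best voxels afresh for each sound adds another difficulty, since the sounds may be measured in different tissue.

Your comparison is within each person, and both numbers come from identical voxels chosen from independent data. Neither sound can have received a more generous outline or its own lucky voxels. You can proceed without building a second set of masks.

1. Fit your usual first-level model to the main runs, with a regressor for each sound and your planned nuisance regressors. Leave the localizer out of this estimate.
2. Apply your normal motion criteria and confirm that the functional images align with the anatomy and localizer.
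3. For each sound, calculate percent signal change as 100 × mean condition coefficient / mean baseline signal in the selected voxels. Average left and right unless you planned to examine them separately.
4. Subtract steady from pulsed for each volunteer. Plot these differences to look for extreme values or marked skew.
5. Calculate the standard error as the standard deviation of the differences divided by √24. The mean difference divided by this standard error gives t, with 23 degrees of freedom.
6. Report both condition means, the p-value and the mean difference with its 95% confidence interval, which extends 2.07 standard errors on either side.

Describe the outcome as the difference between two sounds in the localized region in listeners with tinnitus, which is exactly what you set out to measure.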